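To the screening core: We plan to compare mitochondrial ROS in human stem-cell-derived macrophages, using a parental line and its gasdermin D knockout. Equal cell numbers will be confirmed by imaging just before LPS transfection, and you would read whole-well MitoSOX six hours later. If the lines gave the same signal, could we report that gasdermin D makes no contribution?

Reply: Uneven seeding is the usual worry, but your imaging covers that. What concerns me is that the stimulus subsequently harms one line more than the other. When affected cells lose their signal, an assay underrepresents them. Blood analysers, for example, undercount isolated neutrophils because handling makes them shed the enzyme used to identify them.

Your parental cells are likely to rupture through pyroptosis while the knockouts persist. I would suspect that a tie could mean fewer cells making more ROS each.

Please prepare both lines, stimulated and unstimulated, with and without 5 mM glycine. It restrains rupture yet spares gasdermin pore activity, so it can expose a hidden parental excess. Add it an hour before transfection and include it in the stain, washes and reading buffer.

Support comes from infected mouse macrophages, so your cells and trigger need validation. Before staining, check that glycine reduces parental lactate dehydrogenase release to roughly the knockout level. If it doesn't, shorten the incubation or weaken the stimulus before interpreting a tie.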